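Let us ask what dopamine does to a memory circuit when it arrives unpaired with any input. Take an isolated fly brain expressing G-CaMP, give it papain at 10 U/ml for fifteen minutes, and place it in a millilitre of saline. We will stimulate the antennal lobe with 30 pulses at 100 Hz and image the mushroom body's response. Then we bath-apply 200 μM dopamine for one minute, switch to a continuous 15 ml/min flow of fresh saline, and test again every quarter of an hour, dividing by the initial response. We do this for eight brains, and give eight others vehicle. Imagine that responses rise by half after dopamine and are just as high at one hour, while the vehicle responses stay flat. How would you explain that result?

My first question is whether the dopamine has really gone. Bath application and washout work most cleanly on exposed cells and thin slices, because they rely on fast solution exchange and short diffusion paths. Does a whole fly brain offer those? The flow replaces the bath about fifteen times a minute, so over two hundred volumes pass before the first test. The brain is only a couple of hundred micrometres thick, no more than a typical slice, and I would roughly estimate diffusion out of it at a minute or a few. It does have a glial sheath, but papain should make that more permeable, and uptake and metabolism also remove dopamine.

Starting from 200 μM, I could imagine a trace remaining at the earliest test. To explain an undiminished response at one hour, though, dopamine from a one-minute exposure would have to hold receptors at an equally effective level through about nine hundred bath volumes. A draining reservoir should give a fading effect, so I find that explanation unlikely.

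I also wonder whether the preparation could be drifting upward, or whether the 100 Hz test trains potentiate the pathway themselves. Either would have to supply a 50% rise, yet the vehicle brains receive the same papain, flow, light and trains and stay flat. Nor is there much room for accidental pairing, since the baseline train ends before dopamine arrives and the next comes after extensive washing.

I would explain the result as lasting plasticity induced by dopamine. In this preparation and at this dose, a brief exposure without simultaneous antennal lobe stimulation is sufficient to enhance the mushroom body's evoked calcium response for at least an hour. Most plausibly, dopamine receptors trigger intracellular signalling, such as the cAMP pathway, whose effects outlast the transmitter. The calcium signal alone does not tell me whether the change lies in synaptic strength or in Kenyon cell excitability and calcium entry.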